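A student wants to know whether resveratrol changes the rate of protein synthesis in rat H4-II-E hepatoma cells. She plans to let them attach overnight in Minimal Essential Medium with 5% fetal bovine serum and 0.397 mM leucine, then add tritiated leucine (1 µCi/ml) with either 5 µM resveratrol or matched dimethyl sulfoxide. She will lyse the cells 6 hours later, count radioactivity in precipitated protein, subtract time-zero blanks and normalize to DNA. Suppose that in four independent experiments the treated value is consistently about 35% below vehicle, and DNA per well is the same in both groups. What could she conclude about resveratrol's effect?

Radioactivity in precipitated protein after 6 hours reflects what was made during that period, less whatever was made and then degraded. Faster breakdown could therefore lower the signal without any change in synthesis, and the question is whether it could lower it by 35%.

Most cellular protein turns over slowly, at roughly 1 to 2% per hour, and the average labelled molecule in this experiment is only about 3 hours old. At 2% per hour, about 6% of the incorporated label would be lost, and doubling that rate would cost only another 5 or 6%. To explain the whole deficit, degradation would have to rise to roughly 18% per hour, equivalent to a half-life of about 4 hours across newly made protein. New protein does include a short-lived fraction, so this simple estimate understates turnover somewhat. Even so, the required acceleration is implausibly large for 5 µM resveratrol. Breakdown might contribute a few percentage points, but is unlikely to account for the result.

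A second possibility is that the drug lowers the specific activity of intracellular leucine, by slowing uptake or increasing release of unlabelled leucine from protein. However, 0.397 mM leucine in the medium provides a large reservoir that exchanges with the cells within minutes. Diluting the precursor by a further third for hours would require a major disturbance of transport or proteolysis, which is unlikely at this dose. Equal DNA per well also argues against fewer cells as the cause, while the matched solvent and time-zero blanks cover vehicle effects and trapped free label.

She could reasonably conclude that 5 µM resveratrol reduces protein synthesis in H4-II-E cells, with leucine incorporation per unit DNA about 35% below vehicle. That figure is an average over the 6 hours, and it does not show when the inhibition began or which mechanism produced it.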